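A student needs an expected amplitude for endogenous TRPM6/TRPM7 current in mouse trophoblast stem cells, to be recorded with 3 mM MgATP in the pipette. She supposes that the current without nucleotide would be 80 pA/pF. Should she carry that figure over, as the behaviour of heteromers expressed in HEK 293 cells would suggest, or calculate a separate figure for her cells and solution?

She should calculate. Recorded current equals nucleotide-free current times the fraction escaping inhibition. That fraction is about one for overexpressed heteromers, but native TRPM6 merely doubles the IC50, to about 3.2 mM.

With a Hill slope of 1.8, the ratio of lost to remaining current is ([MgATP]/3.2)^1.8. If saturation blocks completely, the remaining fraction is therefore 1 / (1 + ([MgATP]/3.2)^1.8), giving roughly 40 pA/pF here.

This curve applies with 2.7 mM EDTA. She should interleave 0 and 5 mM calculated MgATP in that solution, keep the estimate if about 30% remains, and otherwise fit her own curve.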